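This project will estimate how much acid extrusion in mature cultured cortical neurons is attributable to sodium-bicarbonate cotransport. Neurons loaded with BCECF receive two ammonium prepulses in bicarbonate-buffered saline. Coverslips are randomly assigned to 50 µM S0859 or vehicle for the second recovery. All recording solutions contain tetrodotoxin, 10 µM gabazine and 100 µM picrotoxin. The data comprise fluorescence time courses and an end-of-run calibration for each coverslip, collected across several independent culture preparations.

A hasty comparison of initial recovery slopes would mistake differences in acid load, or rundown between pulses, for inhibition of transport. We will therefore compare recoveries at matched pH and correct them against vehicle.

We also considered whether the drug could act through synaptic inhibition. Limited evidence from cultures indicates that 50 µM S0859 can abolish postsynaptic GABA-A responses within minutes while glutamatergic currents continue. Where a readout depends on those receptors, attributing it to cotransport requires excluding that block and obtaining agreement from an independent manipulation. Here, gabazine and picrotoxin are present during both recoveries in both groups. The receptors contribute to neither measurement, so the standard analysis will proceed without additional receptor controls.

1. We will subtract background, calculate excitation ratios and convert them to pH using each coverslip's calibration. Cells that detach or abruptly lose dye will be excluded before treatment labels are revealed.
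2. We will select a pH crossed by all recoveries and fit dpH/dt over a short window around it.
3. We will calculate net acid extrusion as J = β_total × dpH/dt. Total buffering power is the intrinsic buffering power plus 2.3 times the intracellular bicarbonate concentration.
4. We will average cells within each coverslip and calculate R = J_second/J_first.
5. Within each culture preparation, we will calculate the drug-sensitive fraction as F = 1 − mean(R_drug)/mean(R_vehicle).
6. We will report mean F with a 95% confidence interval, treating culture preparations as the independent replicates. Resting pH and the depth of each acid load will be reported alongside it.

A fraction reliably above zero will be reported as S0859-sensitive acid extrusion and read as support for a cotransporter contribution at the selected pH. We will not assign it to a particular isoform, because the drug does not distinguish among them.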